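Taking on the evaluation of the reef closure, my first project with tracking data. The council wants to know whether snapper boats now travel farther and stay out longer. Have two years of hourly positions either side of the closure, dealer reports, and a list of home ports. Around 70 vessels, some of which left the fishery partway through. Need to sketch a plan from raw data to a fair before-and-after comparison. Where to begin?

Begin by building a table with one row per trip, and aim to compare each boat with itself before and after the closure. Try the process on five boats first.

Sort positions by vessel and time, and remove duplicates and impossible speeds. Define provisional trips as leaving and re-entering a port buffer of about 1 to 2 km, including landing ports as well as home ports. Units can fall silent in port, merging trips, so check gaps near ports in both periods. Split where a boat vanishes inbound and reappears outbound with more time elapsed than the run in and out needs, tuning thresholds per port against known trips. Extend each trip to the dock using distance divided by transit speed.

Match dealer reports to arrivals within a day or two to confirm those calls and identify snapper trips. Then calculate duration, total distance and farthest distance from the departure port, inspecting remaining gaps over about four hours.

Next, use only pre-closure tracks to measure how much each boat fished the reef. Boats that rarely used it are your comparison group, which helps separate the closure from fuel prices, weather and quota changes. Estimate whether reef users changed more than they did (a difference-in-differences analysis), using logged outcomes, vessel and year-month effects, and errors clustered by vessel. Check that the groups moved in parallel beforehand, and remember that displaced boats may crowd the others. If nearly everyone used the reef, compare matching seasons and say that attribution is weaker.

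Use boats active in both periods for the main estimate, and report the leavers separately, since they may have been hit hardest. Give the council changes in miles and hours per trip, with confidence intervals, alongside trips per boat.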